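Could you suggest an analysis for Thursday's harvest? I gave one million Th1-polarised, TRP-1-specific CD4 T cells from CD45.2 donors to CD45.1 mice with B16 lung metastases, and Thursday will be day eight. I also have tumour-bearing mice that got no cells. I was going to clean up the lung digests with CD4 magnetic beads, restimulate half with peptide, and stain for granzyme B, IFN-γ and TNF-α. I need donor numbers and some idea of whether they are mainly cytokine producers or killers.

Skip the CD4 beads. By day eight, many of your donors may be CD4-negative, and those tend to be the better killers, with more granzyme and less cytokine co-production. Selecting on CD4, by magnet or gate, would make the response look smaller, less cytotoxic and more polyfunctional than it is.

Stain the unselected digest and take every live CD45.2-positive singlet, setting the cutoff with your untreated mice. Calculate numbers and function from that whole population. Only then separate it by CD4, using the unstimulated half for proportions, and show both subsets beside the total.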